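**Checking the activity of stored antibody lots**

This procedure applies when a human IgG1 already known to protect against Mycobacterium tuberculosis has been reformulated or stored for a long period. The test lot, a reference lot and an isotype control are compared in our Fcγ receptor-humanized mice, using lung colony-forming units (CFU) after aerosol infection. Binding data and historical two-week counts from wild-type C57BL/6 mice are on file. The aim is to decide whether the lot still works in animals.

1. **Schedule the harvest for about day 21.** This choice matters most. Humanized mice can have lower lung burdens than wild-type mice at two weeks even without antibody, and they catch up by roughly four. Borrowing the historical date could squeeze all three groups toward the detection limit and condemn a good lot.

2. **Verify the date locally when animals are available.** Expose untreated mice of both strains together, and harvest seven or eight per strain at two, three and four weeks. Use the first time when humanized burdens are near wild-type values and well above detection. The default rests on one laboratory's experience with Erdman, so our colony may differ. Any other engineered line needs its own time course.

3. **Calculate group sizes from humanized data.** Use about 16 × (SD/difference)² mice per group for 80% power, expressing both terms in log10 CFU. The wild-type records may misstate this line's scatter. Balance the sexes across groups.

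4. **Save serum before the first injection.** It supplies the baseline for anti-human IgG titers.

5. **Inject 50 μg intraperitoneally on day −1 and day 10.** The second dose maintains exposure through the longer experiment. Anti-human responses usually emerge at four to five weeks, after the planned harvest.

6. **Base the decision on lungs.** Spleen counts can remain undetectable at three weeks. Analyze any undetectable count as left-censored, for example by Tobit regression, because a blank plate shows only that the burden was below the limit.

7. **Validate the run before judging the lot.** Isotype controls must be high enough for the expected reduction to be measurable, and the reference lot should protect. Otherwise, record the run as inconclusive.

8. **Compare terminal anti-human titers with baseline.** This matters especially if harvest slips past four weeks, when a host response could reduce exposure and mimic lost activity.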